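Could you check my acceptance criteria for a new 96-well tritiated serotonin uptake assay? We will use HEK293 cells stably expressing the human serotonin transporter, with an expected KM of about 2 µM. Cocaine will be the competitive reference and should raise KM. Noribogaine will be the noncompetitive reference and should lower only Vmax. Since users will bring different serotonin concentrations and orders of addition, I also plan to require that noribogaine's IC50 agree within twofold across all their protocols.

That last criterion could fail a working assay. Noribogaine does reduce Vmax without measurably moving KM. Even so, expect its IC50 at 10 µM serotonin to be about a third of that at 0.1 µM when the high serotonin also shares the preincubation. I would validate this way.

First, confirm KM and choose an uptake time in the linear range.

Second, titrate both references at 0.1 and 10 µM serotonin, which bracket your KM widely. Do every titration twice, once after 10 minutes with inhibitor alone and once after 10 minutes with inhibitor plus unlabeled serotonin at the assay concentration. Start the measurement with tracer, keeping final serotonin and total inhibitor time matched. Give each condition its own vehicle and background wells. This step deserves most of your effort, because it covers exactly what your users will vary.

Third, run saturation curves under those same two preincubation conditions.

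Fourth, fit a mixed inhibition model for each condition to obtain the competitive constant Kic and the uncompetitive constant Kiu. At inhibitor concentration I, the model predicts that KM is multiplied by (1 + I/Kic)/(1 + I/Kiu). Set that prediction against your measured confidence interval to learn whether the change would have been visible.

Fifth, assign labels from the uptake IC50s. Cocaine should be straightforward, with a raised KM and a higher IC50 at high serotonin both indicating competition. For noribogaine, record an uncompetitive component if high serotonin lowers IC50 under both conditions, and dependence on prior exposure if it does so only after serotonin preincubation. Retain "noncompetitive" for this range only if both comparisons are flat with narrow intervals.

Don't use radioligand displacement as a stand-in. In membranes in 120 mM sodium, serotonin competes with noribogaine, and 10 µM raises its IC50 around fourfold.

Replace the universal twofold rule with a separate acceptance range for each serotonin concentration and preincubation protocol.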